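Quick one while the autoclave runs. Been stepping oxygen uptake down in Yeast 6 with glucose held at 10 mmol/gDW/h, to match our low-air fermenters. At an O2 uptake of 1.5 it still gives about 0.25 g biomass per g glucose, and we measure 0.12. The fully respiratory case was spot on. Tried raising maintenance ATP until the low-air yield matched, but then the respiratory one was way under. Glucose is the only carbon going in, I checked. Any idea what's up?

I suspect r_1117, an unsupported mitochondrial aspartate transport reaction in Yeast 6. A loop through it inflates growth at high glucose-to-oxygen ratios, probably by making ATP too cheaply. Raising maintenance would mask that while penalising respiration.

Restore maintenance, set model.reactions.r_1117.bounds = (0, 0) and rerun both cases. The low-air yield should fall while the respiratory one barely moves. If it's still high, check these:

- Close all uptakes, set maintenance's lower bound to zero and maximise ATP hydrolysis. Anything above zero is free energy.
- Repeat with glucose but no oxygen. More than 2 ATP per glucose suggests a shortcut. Use parsimonious FBA to find it, looking at ATP synthase and mitochondrial transporters, and correct the offending reaction's direction or block it if unsupported.
- In your low-air solution, confirm that oxygen reads -1.5, nothing generates it spuriously, and ethanol is roughly 15 to 17 mmol/gDW/h.

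If tracing it drags on, run the same bounds in current yeast-GEM. Your 0.12 is reasonable for mostly fermentative growth.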